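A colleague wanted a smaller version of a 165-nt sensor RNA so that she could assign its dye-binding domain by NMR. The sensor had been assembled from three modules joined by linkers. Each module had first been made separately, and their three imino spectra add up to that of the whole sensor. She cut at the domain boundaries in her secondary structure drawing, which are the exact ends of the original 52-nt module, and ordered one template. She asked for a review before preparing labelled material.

Imino signals arise from protons protected mainly by base pairing, so the spectrum fingerprints the fold. When untested cuts sever helices or remove hidden contacts, a fragment can misfold although a shorter one folds properly, and one terminal nucleotide can decide the outcome. That calls for 10-nt truncations continued past failures, followed by single-nucleotide steps. Here, however, the module has already been measured with these exact ends, and its signals match those in the sensor. Her single construct is the right choice. She should label it and begin assignment.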